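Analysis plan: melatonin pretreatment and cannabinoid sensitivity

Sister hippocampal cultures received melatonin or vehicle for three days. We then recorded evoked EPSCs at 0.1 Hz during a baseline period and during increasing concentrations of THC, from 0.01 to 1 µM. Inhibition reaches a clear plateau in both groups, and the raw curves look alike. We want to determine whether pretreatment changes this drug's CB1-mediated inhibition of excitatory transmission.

How readily an agonist's curve reveals lost receptor function depends on that agonist's efficacy. A strong agonist such as WIN55,212-2 can look normal despite substantial CB1 impairment, probably because it has receptors to spare. Reports of this are inconsistent, so anyone relying on WIN should check with 2-AG and a partial agonist.

Our curves were obtained with THC, which is already a partial agonist and has little reserve to hide a loss. The standard comparison therefore answers our question.

For each cell, we will express inhibition as 100 × (1 − drug amplitude/baseline amplitude) and fit a logistic curve. We will compare log EC50 and maximal inhibition between groups, with plating as a blocking factor, and report each difference with its 95% confidence interval.

A lower plateau or higher EC50 will indicate reduced sensitivity. Matching estimates with narrow intervals will be taken at face value as preserved THC responsiveness at these excitatory synapses. Wide intervals will be reported as inconclusive. No further agonist is required.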